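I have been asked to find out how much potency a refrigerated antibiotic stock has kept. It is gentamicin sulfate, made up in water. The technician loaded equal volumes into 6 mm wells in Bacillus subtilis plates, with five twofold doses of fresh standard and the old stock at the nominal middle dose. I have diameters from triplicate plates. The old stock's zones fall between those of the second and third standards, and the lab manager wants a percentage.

A quick ratio of diameters would give the wrong percentage, because zone size is not proportional to dose. I need a standard curve, provided each zone size points to only one dose.

When would that fail? A hydrophobic peptide loaded in organic solvent can give its widest zone at a modest dose and nothing at ten times as much. A smallish zone could then mean either too little or too much compound, and I would have to map both ends of the active range. But this is gentamicin sulfate in water, a freely soluble aminoglycoside routinely assayed by diffusion. I have no reason to order that extra work.

I will calculate each zone width as x = (diameter − 6 mm)/2, plot the standards, and fit x² = a + b log₁₀(dose). The old stock's equivalent dose is then 10^((x² − a)/b). Dividing by its nominal dose and multiplying by 100 gives the percentage. The standards bracket the sample, so I can report that figure with the spread between plates.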